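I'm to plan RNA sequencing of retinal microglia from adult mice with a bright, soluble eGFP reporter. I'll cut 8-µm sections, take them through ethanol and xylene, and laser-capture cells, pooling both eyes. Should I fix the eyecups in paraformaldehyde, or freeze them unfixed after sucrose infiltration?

Fixing would guard against a loss I've merely imagined. Measurements often need so little that they work on material we'd dismiss. Spiders shelved for years in strong ethanol can still provide sequenceable RNA, probably because removing water slows its decay.

My eGFP might similarly outlast the solvents, in which case fixation would cost RNA yield and quality for nothing. In brain, sucrose alone keeps bright cells identifiable, unlike plain freezing, and permits RNA integrity numbers above 8. For retina, that's only a lead.

So I'll try sucrose on one mouse: perfusion with 20 ml of buffered saline and 20 ml of 20% sucrose, a cold night in 30% sucrose, then isopentane at −40 °C. I'll inspect fully dehydrated, dried sections and measure RNA integrity, returning to fixation only if the pilot fails.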